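Read hastily, a blank antibody capture says that a freshly induced yeast gene has no RNA–DNA hybrids, especially when a control gene gives a signal. Yet crosslinking the cells first and capturing a hybrid-binding enzyme points to their presence. They probably fall apart during DNA extraction.

My other reading concerned a myosin motor. A washed pulldown can recover its tightest partner and miss calmodulin, which fills most sites on the working motor but probably lets go during washing. In both cases, the preparation seems to select what is durable, and the remainder gets recorded as missing.

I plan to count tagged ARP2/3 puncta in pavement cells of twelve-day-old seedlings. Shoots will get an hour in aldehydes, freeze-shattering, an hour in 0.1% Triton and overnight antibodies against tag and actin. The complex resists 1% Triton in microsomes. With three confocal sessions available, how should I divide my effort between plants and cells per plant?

Before counting replicates, I need to know what survives to be counted. Permeabilisation corresponds to the extraction and the washes, actin to the reassuring control gene, and ARP2/3 to whatever slipped away. Despite the microsome result, it can be extracted from aldehyde-fixed cells, presumably because they haven't secured it. More plants would only make an undercount more precise.

Calmodulin can be added back, but a position in a cell can't, so I must follow the yeast example and stabilise first. What works here is MBS: 400 µM for 20 minutes, followed by 200 µM with 2% formaldehyde and 0.5% glutaraldehyde for an hour, with 0.05% Triton in both baths. Dilute Triton is tolerated afterwards.

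The loss hasn't been quantified, so session one will compare fixation with and without MBS, alongside untagged plants. I'll allocate the other two using the variation among MBS-treated plants.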